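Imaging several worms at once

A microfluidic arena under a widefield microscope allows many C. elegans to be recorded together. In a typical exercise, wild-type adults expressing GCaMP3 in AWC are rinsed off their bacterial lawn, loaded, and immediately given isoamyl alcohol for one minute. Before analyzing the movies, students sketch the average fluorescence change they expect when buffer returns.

The sketch should be roughly flat, with ΔF/F₀ near zero. Drawing a smaller version of the familiar peak is a mistake, because recent feeding can effectively switch off AWC's response to odor removal. To see the rise, first hold the worms on a food-free plate. Find the necessary wait by testing separate batches at intervals from 0 to 120 minutes, counting time in the arena, and adopt the shortest that works reliably. Findings differ among laboratories, so confirm the dependence by imaging fed and starved batches in one session.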